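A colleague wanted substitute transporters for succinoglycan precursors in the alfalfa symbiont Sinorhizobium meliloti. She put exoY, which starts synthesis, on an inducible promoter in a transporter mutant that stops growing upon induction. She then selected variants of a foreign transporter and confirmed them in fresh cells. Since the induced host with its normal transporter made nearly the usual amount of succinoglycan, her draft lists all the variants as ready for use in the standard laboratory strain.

Test each variant with exoY natively regulated before calling it ready. Swap it into the transporter locus while an induced copy of the normal transporter covers for it. Compare dilution plates with and without induction, including normal and unmutated foreign controls, then delete the covering copy and verify growth and succinoglycan.

The draft treats a small yield gap as a small extra load. But that gap was measured with a good transporter and does not reveal what a marginal one needs to survive. Much of her list, possibly most, may fail.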